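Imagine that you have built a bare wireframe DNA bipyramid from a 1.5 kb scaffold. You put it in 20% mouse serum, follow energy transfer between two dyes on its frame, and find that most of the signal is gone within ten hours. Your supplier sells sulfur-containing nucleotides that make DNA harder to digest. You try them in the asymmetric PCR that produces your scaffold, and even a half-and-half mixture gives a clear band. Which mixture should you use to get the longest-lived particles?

Many of you will say half and half, since the enzyme copes with it. But the scaffold has two jobs. It must be copied, and then it must fold, and folding gives out first. By about 35% α-thio-dNTP, unfolded scaffold begins to show. By 50%, the particles are badly formed and make easy food for nucleases. Weaker base pairing may be the reason, although that is unproven. Do not expect a larger helping of staples to repair the damage.

Survival therefore rises and then falls, with its peak near 15–20%. There you can expect about half your particles to last ten hours, roughly twice the unmodified share.

So begin at 20%. For all four nucleotides, that means 160 µM of the normal form and 40 µM of the α-thio form. Run your asymmetric PCR with a high-fidelity Taq blend, the excess primer at 1 µM, the limiting primer at 20 nM and MgSO₄ at 2 mM. Purify the strand from a gel, pooling several reactions. Then fold it at 20 nM, with every staple at 200 nM, in TAE with 12 mM MgCl₂.

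Next, look at what you made. Run a gel, but also use the microscope, with unmodified particles alongside. More unfolded strands mean that you should come down in substitution.

Only then go to serum. Read the donor intensity with the acceptor present, I_DA, and without it, I_D. The efficiency E is 1 − I_DA/I_D. Finish by digesting with DNase, and take (E − E_digested)/(E_initial − E_digested) as the intact fraction, remembering that it reflects the neighborhood of the dyes.

The peak is only approximately known, and it may not hold for dense origami, coated particles or living animals. For your own shape, put 0, 10, 15, 20 and 35% through the same lot of serum, and let folding and survival decide.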